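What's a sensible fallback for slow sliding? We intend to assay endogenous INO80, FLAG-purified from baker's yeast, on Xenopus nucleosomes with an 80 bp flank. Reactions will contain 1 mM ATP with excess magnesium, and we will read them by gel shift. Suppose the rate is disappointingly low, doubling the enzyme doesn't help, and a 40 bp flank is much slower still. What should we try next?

Best answer. In that scenario you'd have a saturating, properly regulated enzyme acting on material from a different branch of life. Regulation can survive such a pairing even when most of the speed is lost, probably because the foreign material makes the activated state harder to reach.

For you, the foreign material is the frog histone core. It slows yeast INO80 about 45-fold at 10°C while preserving flank dependence. The flank control could thus persuade you that the substrate is fine, and send you off repurifying a healthy enzyme.

Change the histone species next. Build nucleosomes on the same DNA with yeast H2A, H2B and H3. Don't stop at the dimers or at H3, since each supplies only about sevenfold. You can skip the troublesome yeast H4, as Xenopus H4 gives rates within twofold.

Compare the substrates at 40 nM enzyme and 10 nM nucleosomes. The yeast ones are nearly finished within 15 seconds at 30°C, so work at 10°C or drop ATP to about 80 µM, treating both substrates identically.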